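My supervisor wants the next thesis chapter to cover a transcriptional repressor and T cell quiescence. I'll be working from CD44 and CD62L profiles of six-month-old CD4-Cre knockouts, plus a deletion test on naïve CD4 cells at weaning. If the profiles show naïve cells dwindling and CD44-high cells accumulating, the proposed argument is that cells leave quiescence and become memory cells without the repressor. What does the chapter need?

Above all, I need the genotype of the accumulating cells. They could have escaped deletion, and naïve cells at weaning can't answer for them. Nor can I assume that continued Cre expression protects the CD4 lineage.

I'll sort CD4 and CD8 cells from six-month-old mice into naïve, CD62L−CD44+ and CD62L+CD44+ populations, then distinguish floxed from deleted alleles by genomic PCR. Only deleted cells can support the quiescence argument. If undeleted cells have filled the CD44-high gates, my chapter will instead argue that T cells need the repressor to persist or compete.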